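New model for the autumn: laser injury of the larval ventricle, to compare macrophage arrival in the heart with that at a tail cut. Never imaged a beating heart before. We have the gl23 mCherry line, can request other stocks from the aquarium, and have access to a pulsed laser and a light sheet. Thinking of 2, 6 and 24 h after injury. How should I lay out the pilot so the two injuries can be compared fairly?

I'd injure siblings at 3 dpf, follow each larva through all three times, and compare the timing of recruitment against each tissue's own control. Raw counts won't compare fairly, because wound size and macrophage supply differ.

1. Request myl7:GFP and cross it to gl23, so you can aim at the ventricle and outline it. Bring in mpx:GFP (i114) too, because gl23 also labels some neutrophils, which may inflate tail counts more than heart counts, especially around 6 h. Use a pigment mutant background if available, or give every group PTU.

2. Spend one session calibrating the laser on the ventricular apex. Raise the energy until you get a small, reproducible patch of lost GFP and weak contraction without rupture. Confirm cell death with propidium iodide or TUNEL, since bleaching can mimic a lesion.

3. Run heart injury, heart sham, tail cut and uncut groups with matched anaesthesia and mounting. Start with four per group in each of three clutches, staggering injuries by about ten minutes. Keep tail cuts clear of the notochord.

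4. Image before injury and at 2, 6 and 24 h, using 1% low-melt agarose and about 160 mg/L tricaine at 28 °C. Release larvae into individual wells between sessions.

5. Use exposures of about 5 ms to limit heartbeat blur. Gating is best for 3D counts if your light sheet supports it. Otherwise, record a few beats per plane and select matching phases.

6. Count macrophages on the ventricle and within 100 µm of the cut, scoring pericardial cells separately and excluding circulating ones. Score cells filled with both colours in single slices as neutrophils, and record their share for each injury and time, since it varies. If green myocardium obscures them, check larvae without myl7:GFP. Plot the macrophage excess over controls, both raw and as a fraction of each tissue's peak, and record lesion size and heart rate, since poor flow may affect arrival.

If motion defeats you, fix separate cohorts at each time, which gives clean counts but loses the pairing. If the tissues differ, add a laser wound to the fin to separate tissue from injury type.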